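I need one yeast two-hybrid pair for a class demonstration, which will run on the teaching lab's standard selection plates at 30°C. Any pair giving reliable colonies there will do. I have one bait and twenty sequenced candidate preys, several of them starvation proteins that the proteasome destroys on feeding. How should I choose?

Your test demands that a prey persist as well as bind, and a double demand loses some real positives. In NMR maps of sugar binding, likewise, a true contact can go unseen because its spectral line becomes too broad. Your starvation proteins will probably be depleted on nutrient agar, and anyone cataloguing partners would want a proteasome inhibitor in the plates.

But those losses matter only if you need to know about the missed binders. You want a pair that works on standard plates, and a hidden binder would fail in class too.

Spot all twenty on the class's own medium, alongside a negative control. After three days, pick the pair that most clearly and repeatably outgrows it.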